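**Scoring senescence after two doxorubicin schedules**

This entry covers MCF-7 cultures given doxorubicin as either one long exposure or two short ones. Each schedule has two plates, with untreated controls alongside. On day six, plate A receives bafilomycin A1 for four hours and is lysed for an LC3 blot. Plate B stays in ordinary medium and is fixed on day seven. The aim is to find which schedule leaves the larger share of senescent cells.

1. Check the treatment history of the plate you will stain. A day in bafilomycin can suppress senescence-associated β-galactosidase (SA-β-gal) staining for a week after washout, so exposed cells need scoring by DNA content, size and arrest markers. Here the inhibitor goes only into the lysate plate. Plate B never meets it, and the standard stain is appropriate.
2. Fix plate B for five minutes in 2% formaldehyde and 0.2% glutaraldehyde, then rinse with PBS. Prolonged fixation reduces enzyme activity.
3. Incubate overnight in X-gal staining solution at pH 6.0 and 37 °C, without added CO₂. Carbon dioxide acidifies the solution and raises background.
4. Stop all wells together, because color deepens with time. Use subconfluent untreated wells to judge background, since crowded cells can turn blue.
5. Count at least 200 cells per coded well, and divide blue cells by total cells. Coding keeps your expectations out of borderline calls.
6. Compare the schedules across independent repeats, with the usual p21 and EdU checks in sister wells, because blue staining alone does not establish arrest.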